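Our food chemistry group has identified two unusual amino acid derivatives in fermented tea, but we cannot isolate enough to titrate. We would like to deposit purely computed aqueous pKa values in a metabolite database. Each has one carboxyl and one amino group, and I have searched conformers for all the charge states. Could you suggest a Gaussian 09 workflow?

Most people would choose IEF-PCM, but with UAKS cavities and no fitted offset it can overestimate amino acid pKa by around two units. Part of the electron cloud lies outside the cavity, and its treatment matters. I would use D-PCM with explicit compensation for that charge, which typically trims the error by half a unit to one unit.

Optimize each state's best conformer with IEF-PCM/6-31+G* and obtain thermal corrections. Add these to single points from `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, supplying `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Verify that compensation appears in the output, because the benefit depends on it. Cavitation, dispersion and repulsion should appear too. Keep the basis and cavity unchanged, as the radii are empirical.

Put water and hydronium through the same procedure so that errors can cancel. For HA + H2O → A⁻ + H3O⁺ at 298 K and 1 M, pKa = ΔG/1.364 − 1.74, with ΔG in kcal/mol.

This preference rests on ordinary amino acids alone, so try both models on measured relatives such as theanine first. Your entries should state an uncertainty of at least one to two units.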